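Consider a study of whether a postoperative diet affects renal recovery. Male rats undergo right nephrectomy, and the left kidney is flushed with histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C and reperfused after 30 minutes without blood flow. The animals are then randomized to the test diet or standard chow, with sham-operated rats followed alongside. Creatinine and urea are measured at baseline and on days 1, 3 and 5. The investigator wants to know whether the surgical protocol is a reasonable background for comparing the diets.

Most investigators would keep the cold flush as a standard way to limit injury and compare the diet groups directly. Here that is the right choice.

Cold flushing becomes a concern when the fluid is saline. At either 4 or 15 °C, saline can leave a rat kidney with greater and more prolonged damage than 30 minutes of warm, blood-filled ischemia, which is mild. This protocol uses HTK, a buffered preservation solution, at the temperature where it does better. There is no saline flush to correct.

Proceed by holding flush volume, pressure, vessel repair and ischemia time constant. Plot creatinine and urea for each animal, and compare the diets with a two-sided analysis that allows for repeated measurements. Score tubular necrosis on day 5 without knowing the group. Because both groups have the same operation, the comparison does not depend on whether HTK is better than no flush, which remains unsettled.

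Reports on flush injury differ among laboratories, so confirm locally that shams stay normal and that rats on standard chow recover consistently.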